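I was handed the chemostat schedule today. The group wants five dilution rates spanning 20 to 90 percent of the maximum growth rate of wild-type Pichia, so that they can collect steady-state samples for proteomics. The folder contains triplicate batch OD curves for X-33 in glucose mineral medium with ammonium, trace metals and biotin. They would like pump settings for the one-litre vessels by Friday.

Every setting depends on that maximum, and these curves may understate it. X-33 is marketed as wild type, yet its faulty His4 (C557G) slows growth without histidine. It also carries over 70 other GS115 mutations, so for wild-type proteomics I'll request Y-11430 (CBS7435) and measure that.

If we must keep X-33, I'll repeat the batches with histidine in both preculture and culture, doubling from 40 mg/L until the exponential slope of hourly ln(OD) stops rising. The feed will need histidine too, scaled to biomass. Then I can set flow = fraction × µmax × volume.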